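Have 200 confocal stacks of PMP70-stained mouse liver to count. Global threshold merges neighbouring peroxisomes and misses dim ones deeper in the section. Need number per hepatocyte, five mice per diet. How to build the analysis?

I'd use 3D spot detection, since counting needs only centres and copes better with touching peroxisomes.

1. Correct each stack for intensity loss with depth, and discard depths where spots approach noise.
2. Run a Laplacian of Gaussian detector, such as TrackMate's in Fiji, starting at 0.5 to 0.7 micrometres diameter. If PMP70 rings count twice, increase it.
3. Segment hepatocytes with Cellpose if you have a boundary stain. Without outlines or whole cells, multiply counts per hepatocyte volume by mean cell volume, measured separately for each diet. Counting nuclei misleads because many hepatocytes are binucleate.
4. Validate against blinded hand counts in about ten crops spanning depths and diets, then fix the settings and run the batch.
5. Match periportal and pericentral sampling, and compare mouse means, giving five values per diet.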